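A processing step often has a best intensity, beyond which it returns less of what is wanted. Extracting malaria parasite DNA from dried blood illustrates this. Overnight treatment in hot guanidine thiocyanate can make scarce parasite DNA undetectable, although an hour recovers it. Nobody knows why. Human DNA recovery meanwhile improves, so the control looks excellent. In general, a convenient indicator may go on rising after the desired output has begun to fall.

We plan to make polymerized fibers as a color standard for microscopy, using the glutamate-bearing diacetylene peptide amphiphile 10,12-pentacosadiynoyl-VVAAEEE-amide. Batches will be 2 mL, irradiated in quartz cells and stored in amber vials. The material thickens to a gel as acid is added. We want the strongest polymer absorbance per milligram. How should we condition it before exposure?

Adding acid corresponds to prolonging the extraction, thickness to the human DNA, and polymer to the parasite DNA. If we conditioned each batch for maximum thickness, we would obtain a paler standard and might blame the lamp. The cases share a pattern only, and the setting to change here is pH, not time.

Neutralizing this amphiphile's carboxylates strengthens assembly but reduces polymerization, apparently because the reaction requires a specific packing geometry. It performs best as a runny liquid at pH 7. The gentlest setting is no answer either, since it barely reacts at pH 9.

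Prepare it at about 5 mM and pH 7 in water without added salt, and irradiate it ungelled. Bracket that condition with pH 5 and 9, follow the spectra for up to an hour, and narrow the search around whichever gives the greatest absorbance integrated from 400 to 700 nm.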